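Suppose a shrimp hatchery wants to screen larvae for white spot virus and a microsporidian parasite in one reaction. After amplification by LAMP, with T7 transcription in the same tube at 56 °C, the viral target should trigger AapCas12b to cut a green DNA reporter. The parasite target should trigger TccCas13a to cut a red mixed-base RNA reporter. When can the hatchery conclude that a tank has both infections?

Fluorescence appears when a reporter is cut, by any enzyme. Activated AapCas12b can cut mixed-base RNA, so red signal = background + Cas13a cleavage + Cas12b cleavage. Laboratories disagree on whether the last term matters, so measure it. Compare virus-only and no-target reactions in the complete mixture, then omit Cas13a if red rises. Persisting red implicates Cas12b.

AapCas12b spares poly(U), so that reporter removes the term. If red persists, therefore, detect the parasite with HheCas13a and poly(U), confirm a usable one-pot signal, and keep TccCas13a only for an internal control read in virus-negative samples.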